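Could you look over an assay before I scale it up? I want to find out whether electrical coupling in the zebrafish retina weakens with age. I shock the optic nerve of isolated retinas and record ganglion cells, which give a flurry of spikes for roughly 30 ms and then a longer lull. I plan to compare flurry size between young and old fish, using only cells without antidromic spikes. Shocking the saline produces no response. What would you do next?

First, record the same cells before and during 100 µM meclofenamic acid at both ages, measuring flurry and lull separately. If this gap-junction blocker removes the lull, it has acted, and a flurry that persists should not be your coupling score. If both persist, the test is inconclusive.

Your cell selection and saline control cannot exclude a brief excitability change from stimulating the nerve, so an age difference might have little to do with coupling. That explanation is indirect and comes from limited salamander work, which is why your fish need their own test.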